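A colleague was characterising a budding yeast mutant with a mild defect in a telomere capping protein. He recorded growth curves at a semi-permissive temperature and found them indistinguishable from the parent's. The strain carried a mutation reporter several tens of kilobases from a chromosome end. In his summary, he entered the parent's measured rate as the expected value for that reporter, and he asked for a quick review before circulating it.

Most people would start with growth too, reasoning that extensive resection would arrest the cells. However, a growth curve barely registers a small subpopulation. In that subpopulation, single-stranded DNA may stretch more than 70 kb inward, and it mutates so readily that the survivors can dominate the mutant count.

His entry could therefore be several times too small. A better provisional value is about four times the parental rate at 50 kb, falling to twice at 70 kb and to parity near 90 kb. Support for those values is limited to one allele on one arm, so he needs his own calibration.

He should remove native CAN1 and insert it at a series of distances in both backgrounds, with one site past 90 kb. For every strain, he should grow twelve or more cultures at the semi-permissive temperature, using 23°C for maintenance and selection. Rates follow from μ = f/ln(Nμ), with f the mutant frequency and N the final population. Medians and 95% confidence intervals plotted against distance will show how far the effect extends.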